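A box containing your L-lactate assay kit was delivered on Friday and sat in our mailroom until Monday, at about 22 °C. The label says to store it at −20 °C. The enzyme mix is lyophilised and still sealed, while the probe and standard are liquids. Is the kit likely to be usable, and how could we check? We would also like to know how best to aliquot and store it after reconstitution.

The kit is very likely to be fine. Sealed, lyophilised enzymes generally tolerate three days at 22 °C, and lactate standard is stable. The probe is the most vulnerable part, but mainly to light, from which the box protected it. Put everything at −20 °C now and run a standard curve before using valuable samples.

For that check, prepare the full curve in duplicate according to the protocol, including the zero standard. Look for a low blank, a linear response (R² of about 0.99) and a top standard reasonably close to the booklet's example, allowing for differences between readers. Read every five minutes if you can. A high blank suggests degraded probe, while a weak signal that is still climbing steeply at the stated endpoint suggests lost enzyme activity. To check the standard itself, include freshly prepared L-lactate or a previously measured sample, which should come within about 10 to 15% of its expected value.

Spin the enzyme vial before opening, reconstitute it in the specified buffer and volume, and mix gently without vortexing. Keep it on ice and divide it into single-experiment aliquots, preferably at least 10 to 20 µL each, in tightly capped low-binding tubes. Store these at −20 °C in a freezer without automatic defrosting. About two months is a typical life after reconstitution, but follow your booklet if it differs. Aliquot and freeze the probe and standard too, keeping the probe dark. If it is in DMSO, thaw it fully at room temperature before opening to keep moisture out. Make the reaction mix and diluted standards fresh each day, with the buffer at room temperature.

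If the check fails, repeat it once with fresh dilutions, then send us the lot number, delivery date and raw readings to ask about a replacement. If only your samples misbehave, remember that serum contributes both lactate and lactate dehydrogenase, so include a medium blank and deproteinise with a 10 kDa spin filter.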